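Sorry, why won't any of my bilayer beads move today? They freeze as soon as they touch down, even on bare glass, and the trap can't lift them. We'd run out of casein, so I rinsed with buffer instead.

It's almost certainly the missing casein. Buffer alone leaves the glass unblocked, and bilayers stick to clean glass far more strongly than a trap can pull. Those beads won't come back, but your stock is probably fine.

Make a fresh chamber and, after attaching any filaments, block with 5 to 10 mg/ml BSA for ten minutes. Keep about 1 mg/ml in the assay buffer, ideally fatty-acid-free, and avoid Tween or Triton, which strip bilayers. If BSA isn't enough, try 1% skimmed milk powder in buffer, spun and filtered, since its protein is mostly casein.

Before recording, touch a bead onto a filament-free patch and check that it lifts off again.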